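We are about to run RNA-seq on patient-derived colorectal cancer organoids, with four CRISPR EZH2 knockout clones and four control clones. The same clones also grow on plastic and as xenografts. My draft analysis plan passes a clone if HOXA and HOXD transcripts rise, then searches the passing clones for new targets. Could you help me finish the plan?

Change the pass criterion to loss of EZH2 protein and a large drop in global H3K27me3. Your present rule could reject every true knockout. In mouse lung adenocarcinoma, Hox induction is a monolayer response. Null tumoroids retain the mark at Hox promoters and keep those genes off, while lineage genes that lose it respond. That is not established for human colon, so test it directly.

Sequence organoids, monolayers and sorted xenograft cells, and calculate knockout versus control within each format. Record the medium and S-phase fraction, since either might contribute to differences. Read absolute HOX counts before filtering. Colorectal cells may already express some HOX genes, and those silent in both genotypes should simply be called unexpressed.

Next, map H3K27me3 in the organoids. Shortlist genes that rise in both organoids and xenografts, with log fold change above 0.5 and FDR below 0.05, and whose peaks disappear or at least halve. Watch for intestinal lineage regulators. Finally, restore EZH2. A methylation-dependent target should be repressed by the normal enzyme but not by a catalytically inactive version.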